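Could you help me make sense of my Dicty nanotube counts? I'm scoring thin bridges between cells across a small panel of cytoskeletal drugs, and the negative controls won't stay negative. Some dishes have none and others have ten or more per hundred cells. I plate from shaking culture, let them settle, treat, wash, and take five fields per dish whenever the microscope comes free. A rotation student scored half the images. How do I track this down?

I'd suspect timing first. Many Dicty bridges are transient division remnants or retraction fibres, and cells recover from reversible drugs within minutes of washing, so microscope delays change the count. If your negative control is latrunculin, it can itself induce Dicty nanotubes, which mostly fade within half an hour of washing. Use 50 µM cytochalasin D instead, checking that it also suppresses latrunculin-induced tubes in your medium.

1. Plot existing counts against drug, waiting time, cell density and scorer.

2. Both rescore the same 20 images blind. If you disagree, define a bridge strictly, such as joining two cells above the glass.

3. Compare replicate controls at 0, 15 and 60 minutes after washing, alongside unwashed dishes, since washing can both snap and pull threads.

4. In future, standardise density and settling time, stagger treatments, and image live in the drug at a set time. Count at least 300 cells per dish in preselected fields.

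If scatter persists, film the controls to exclude dividing sisters, which leave real bridges even in untreated dishes.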